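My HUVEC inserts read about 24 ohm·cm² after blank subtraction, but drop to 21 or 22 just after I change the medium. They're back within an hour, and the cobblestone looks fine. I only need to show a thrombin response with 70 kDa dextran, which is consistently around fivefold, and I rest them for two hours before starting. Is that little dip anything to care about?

No, that dip is nothing to worry about. A brief drop of 2 or 3 ohm·cm² is normal after a medium change, which disturbs temperature, pH and the fluid pressure on the cells. It is also close to the repeatability of chopstick electrodes: on a 0.33 cm² insert, it amounts to only 6 to 9 ohms.

Your baseline of 24 ohm·cm² is reasonable for HUVECs, and the cells recover well within your two-hour rest. The consistent fivefold dextran response is good evidence that you have a working barrier with plenty of room to open.

Just avoid repeating the disturbance when you start the assay. Add the thrombin and dextran in small, prewarmed volumes, and handle the vehicle wells identically. Otherwise, carry on as you are.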